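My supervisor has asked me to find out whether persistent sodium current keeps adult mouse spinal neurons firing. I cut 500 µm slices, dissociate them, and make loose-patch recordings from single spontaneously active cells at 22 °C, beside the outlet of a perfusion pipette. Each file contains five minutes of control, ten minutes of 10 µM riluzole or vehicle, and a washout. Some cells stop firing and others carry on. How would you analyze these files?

A standard before-and-after comparison will serve. Ten minutes would be a concern for neurons buried in an intact, cool slice, where riluzole can leave some persistent sodium current unblocked even after an hour. In that setting, continued firing might only mean that you measured too soon. Your slices are dissociated, so the solution flows straight over each cell and there is no tissue to delay it. Keep your exposure as it is.

1. Check that the seal and spike waveform stayed stable, so that a lost recording is not scored as silence.
2. Divide the rate over the last five minutes of riluzole by the control rate, and score values of 0.2 or below as inhibited.
3. Process the vehicle files identically to see how often firing fades unaided.
4. Report the inhibited fraction for each animal, along with any recovery on washout.

You can describe the cells that carry on above the threshold as not inhibited at this concentration. Silencing is consistent with a need for persistent sodium current, though riluzole also acts on other channels.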